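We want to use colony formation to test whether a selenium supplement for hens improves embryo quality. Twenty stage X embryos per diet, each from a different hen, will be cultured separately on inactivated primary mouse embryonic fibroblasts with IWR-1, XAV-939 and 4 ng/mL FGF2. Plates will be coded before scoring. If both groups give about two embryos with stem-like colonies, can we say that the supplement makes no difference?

Scorer bias is the usual objection to an assay judged by eye, and your coding deals with it.

However, your readout relies on helper cells inherited from a different animal's culture method. If the helpers are a poor match, good and bad samples alike can fail, leaving little room for a difference to appear.

Your fibroblasts are such a match. In this medium they allow stem-like colonies from only about a tenth of chicken embryos, and the second inhibitor doesn't rescue them. Two successes per group would tell you almost nothing about selenium, and you could dismiss a real effect.

Run the assay on STO fibroblasts, which perform far better here, although no one knows why. Prepare one batch for both diets, using 10 µg/mL mitomycin C for two hours, and plate it on 0.1% gelatin the day before. Retain both inhibitors and keep FGF2 at 4 ng/mL. Pilot it on control embryos. Nearly all may succeed, so plan to count colonies per cell seeded as well, and score early, since the cultures persist for only several passages.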